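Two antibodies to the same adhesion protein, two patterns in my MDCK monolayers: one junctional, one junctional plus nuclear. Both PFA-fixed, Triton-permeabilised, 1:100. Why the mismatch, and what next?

The nuclear signal is most likely cross-reactivity, especially since 1:100 can mean very different concentrations for two antibodies.

1. Titrate the nuclear-staining antibody from 1:100 to 1:1,600 alongside a secondary-only control. If the nuclei fade well before the junctions, suspect background and use it more dilute.
2. Stain mixed wild-type and knockout cells, or use siRNA against the canine sequence. This is the deciding test, because nuclear signal that persists when junctional staining disappears is off-target.
3. If both signals disappear, compare the epitopes. One antibody may see a cleaved tail, an isoform or a form the other misses, as happens with beta-catenin. Blot nuclear fractions with both, and try methanol fixation (10 minutes at −20°C) to check for masking.

Meanwhile, use the junction-only antibody for junctional measurements.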